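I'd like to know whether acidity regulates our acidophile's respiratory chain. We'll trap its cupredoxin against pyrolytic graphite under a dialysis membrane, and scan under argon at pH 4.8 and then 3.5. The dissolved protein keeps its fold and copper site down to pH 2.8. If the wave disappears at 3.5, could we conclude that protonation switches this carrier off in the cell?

Most readers would ask whether the protein had washed away, but your membrane prevents escape. My concern is that you know its stability in one environment and are testing its function in another. Contact with a solid can probably distort a charged protein under conditions that it tolerates when free.

On graphite, your cupredoxin could lose nearly all its wave at pH 3.5, perhaps by changing structure while still adsorbed. You could therefore report electrode damage as biological regulation.

Treat the acid step as potentially one-way, whatever the protein withstands in solution. Collect your pH 4.8 data first, then approach 3.5 in small steps, using a fresh film for each. Return every film to 4.8, divide its final baseline-subtracted peak area by the initial one, and compare with a control given identical swaps at constant pH. A reversible switch should turn back on. If the wave stays lost while solution spectra remain intact, suspect the surface, and confine your claims to the range where films recover.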